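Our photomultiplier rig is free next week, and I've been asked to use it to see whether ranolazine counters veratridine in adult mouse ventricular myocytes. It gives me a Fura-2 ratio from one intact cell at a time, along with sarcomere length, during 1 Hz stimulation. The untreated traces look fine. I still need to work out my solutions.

I'll begin around 20 nmol/L veratridine, which should bring unstimulated calcium peaks within minutes. Whatever the detector, a beating cell accumulates sodium and then calcium, so channel potency could mislead me a hundredfold or more. Micromolar exposure would likely cause damage that ranolazine cannot undo. I'll switch off beat averaging and tally ratio peaks that miss the stimulus marks. Support for this dose is slim, so that tally will guide me: a little more if it stays at zero, less if resting sarcomeres keep shortening, until events continue and cells last the session.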